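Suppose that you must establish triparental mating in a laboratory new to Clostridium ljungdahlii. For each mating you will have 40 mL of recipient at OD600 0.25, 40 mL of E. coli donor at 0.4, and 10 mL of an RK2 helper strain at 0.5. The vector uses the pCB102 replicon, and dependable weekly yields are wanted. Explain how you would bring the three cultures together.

Model answer: The task begins with dilute suspensions, but depends on direct encounters between cells. Any water carried into such a step, or retained by its support, leaves space for cells to wander. Removing it probably turns passing encounters into sustained ones, so unrecorded differences in wetness can appear as unexplained differences in efficiency.

In this case helper must meet donor, and donor must meet recipient. Water comes from both the resuspension medium and the agar. For this species, a fresh plate can cost about as much as a tenfold larger mating volume, though that estimate rests on limited evidence. Using whichever plates are available would give low or erratic yields, for which the cultures would wrongly be blamed.

I would therefore make the mating dry, and dry it the same way every week. Rich, antibiotic-free 1.5% agar plates would stand inverted and unsealed at 37 °C for two days, then equilibrate in the anaerobic chamber. I would use all the cells supplied, since only about one recipient in 500,000 becomes a transconjugant. After washing the E. coli in anaerobic medium, I would combine them with the recipient pellet in roughly 100 µL, spread the mixture, and leave it unbagged at 37 °C in the chamber for 12–20 hours to dry completely.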